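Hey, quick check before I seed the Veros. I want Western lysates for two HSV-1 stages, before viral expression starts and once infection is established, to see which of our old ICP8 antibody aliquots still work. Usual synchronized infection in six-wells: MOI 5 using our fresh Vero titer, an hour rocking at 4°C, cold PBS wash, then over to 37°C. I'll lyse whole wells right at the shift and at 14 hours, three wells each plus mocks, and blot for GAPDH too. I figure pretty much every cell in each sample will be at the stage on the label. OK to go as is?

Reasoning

At MOI 5, the Poisson expectation is that just over 99% of cells receive an infectious particle, and your titer is fresh and from the same cell type. Cold adsorption followed by a wash may lower the effective dose, but even half would reach about 92%. A few uninfected or lagging cells would barely dilute a whole-well lysate.

For the early sample, 4°C allows attachment while essentially blocking entry, so lysing right at the shift leaves no time to make ICP8. Chilling also disrupts microtubules and can stagger delivery of capsids to the nucleus, but they recover quickly on warming, which hardly matters over 14 hours. The inoculum can bring along some ICP8 from the cells used to grow the stock. Your wash should remove most of that, and a faint starting band wouldn't prevent you from recognizing a working antibody.

By 14 hours, ICP8 should be abundant. It is an early protein, but it persists into late infection, and Veros should be rounding while still mostly attached. Host shutoff reduces GAPDH message much faster than the long-lived protein, so GAPDH remains adequate for this loading check. The mocks will reveal cellular cross-reactivity.

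I'm confident the samples will be close enough to their labels for testing aliquots, so go ahead as is. A good aliquot should give a strong band near 130 kDa at 14 hours, little or nothing at the shift, and no matching band in the mocks.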